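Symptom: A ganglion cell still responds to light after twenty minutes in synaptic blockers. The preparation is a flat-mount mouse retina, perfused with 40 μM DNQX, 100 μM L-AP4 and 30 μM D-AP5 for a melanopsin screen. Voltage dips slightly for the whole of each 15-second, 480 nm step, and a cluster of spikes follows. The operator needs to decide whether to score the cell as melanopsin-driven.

Add 1 μM ACET to the blockers and repeat the steps before scoring the cell. At 40 μM, DNQX can leave the OFF pathway partly active, probably through GluK1 kainate receptors, which ACET blocks. If the dip and burst largely disappear, but persist in time-matched recordings without ACET, attribute them to OFF input. Melanopsin gives a slow depolarization that survives ACET. Evidence is limited and varies among labs, so confirm this on your rig by comparing membrane voltage before and after the addition. Population spike recordings may not reveal the leak.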